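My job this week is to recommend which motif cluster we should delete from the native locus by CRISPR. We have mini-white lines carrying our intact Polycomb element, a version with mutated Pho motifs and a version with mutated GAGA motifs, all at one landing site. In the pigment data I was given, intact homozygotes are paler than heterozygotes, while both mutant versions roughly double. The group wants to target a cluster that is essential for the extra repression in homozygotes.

A quick reading would call both clusters essential, and could send us into months of editing over mutations that leave much of the silencing intact. Doubling only means that pairing-sensitive silencing is gone if mini-white alone doubles here, and at some sites it rises far more.

I need the element-free reporter at our site, measured beside all three constructs in both zygosities, with age and sex matched. Each construct then gets a score: its heterozygote/homozygote pigment ratio divided by that of the element-free line, with all four uncertainties propagated. Should the control rise tenfold, a mutant that doubles would score 5 and still be silencing. Complete loss should bring the score to about 1.

I'll also inspect control/test pigment separately for each zygosity, since a mutation could shift the score through heterozygotes alone.

Before naming a target, I want the effect to recur at a second site where the intact element scores strongly against its own control. Even then, I will only have evidence about an eye reporter, and the deletion itself must test native function.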